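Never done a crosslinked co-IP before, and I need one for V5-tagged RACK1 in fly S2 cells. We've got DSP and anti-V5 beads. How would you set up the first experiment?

I'd start with a wide DSP titration at 0, 1, 10, 30 and 100 µM and 1 mM, using about 20 million cells per IP, plus untagged cells at 0, 10 µM and 1 mM as controls. The usual 0.5 to 2 mM can send ribosome-associated baits into the pellet, probably by tying them into networks. Around 10 µM is a reasonable first guess, though RACK1 may tolerate or need more.

Wash the cells twice in PBS, because amines in the medium consume DSP, and resuspend each sample in 1 mL, keeping that density when you scale up. Warm the DSP vial before opening and make a fresh 25 mM stock in dry DMSO, diluting it so every sample gets equal DMSO. Crosslink for 30 minutes at room temperature, then quench with 50 mM Tris, pH 7.5, for 15 minutes.

Pellet and lyse for 20 minutes on ice in 500 µL of 50 mM Tris, 150 mM NaCl, 5 mM magnesium chloride and 1% NP-40 with EDTA-free protease inhibitors. Leave out reducing agents, which cleave DSP. Sonicate briefly and clear at 16,000 g for ten minutes, saving the pellet and 5% of the supernatant.

Rotate with 20 µL of bead slurry for two hours at 4°C and wash four times in lysis buffer. Elute in sample buffer with 50 mM DTT at 95°C for five minutes.

Blot input, pellet, unbound and eluate for V5 and a small-subunit ribosomal protein, your natural positive control. Load equal cell equivalents of input and pellet. Choose the highest dose that sends no more of either protein to the pellet than the no-DSP sample, and check that it improves partner recovery. If background is high, switch to RIPA washes, checking that the partner stays bound.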